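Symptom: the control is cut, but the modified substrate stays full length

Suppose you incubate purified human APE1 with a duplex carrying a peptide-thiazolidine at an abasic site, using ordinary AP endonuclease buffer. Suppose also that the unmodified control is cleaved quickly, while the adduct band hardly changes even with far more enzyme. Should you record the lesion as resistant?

This pattern arises with a dipeptide adduct when the buffer suits ordinary AP sites but suppresses incision at the lesion. The 10 mM MgCl2 is the main obstacle, and pH 7.5 contributes less. Even micromolar APE1 barely helps.

Repeat at 30°C in standard buffer and in 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, keeping 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA in both. Allow for EDTA in your stocks. Titrate the enzyme, expecting a plateau at 10–20 nM for 6 nM duplex, then take samples over 5–40 minutes.

Quantify the adduct band, and confirm that it persists without enzyme and with enzyme plus 10 mM EDTA. Include AP and lesion-free duplexes. With a 3′ label, look for a peptide-bearing fragment above the AP product. An AP-sized band alone suggests reversal or contamination.

With a longer peptide or another sequence, magnesium is a suspect that you may have to release. Drop it if the adduct outlasts excess enzyme and prolonged incubation in both buffers while the control is cut, and report resistance in those buffers.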